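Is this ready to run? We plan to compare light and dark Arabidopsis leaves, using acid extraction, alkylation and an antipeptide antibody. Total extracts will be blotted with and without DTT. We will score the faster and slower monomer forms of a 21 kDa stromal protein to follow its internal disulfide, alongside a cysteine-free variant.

Best answer: You are naming bands by position in a crowded mixture, where anything travelling alongside gets counted as the expected molecule. On urea gels, for instance, folded but intact DNA can pass for a shorter cleavage product.

In leaf extracts, omitting reductant can raise nonspecific signal at the Rubisco large subunit, so a new band at 50–55 kDa should be suspected as Rubisco before being called a disulfide complex. That confusion requires overlap, however, and your doublet lies about 30 kDa lower.

Go ahead as planned. Read the faster form as oxidised if DTT collapses it into the slower one and the cysteine-free variant doesn't shift.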